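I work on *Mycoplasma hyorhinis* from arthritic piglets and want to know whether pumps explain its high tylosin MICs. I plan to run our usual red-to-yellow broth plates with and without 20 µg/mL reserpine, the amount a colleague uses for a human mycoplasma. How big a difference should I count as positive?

A reproducible fourfold drop counts, provided reserpine alone leaves growth untouched. Your dose inhibits the related *M. hyopneumoniae*, and slower yellowing can fake a lower MIC. In that species, 5 µg/mL can preserve growth yet cut some MICs by hundreds of times. The evidence is slim and may not transfer, so first grow your isolates without tylosin at 0, 5, 10 and 20 µg/mL, keeping solvent constant. Use the highest dose that yellows on schedule, going below 5 if needed, and verify it with colony counts every day for four days.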